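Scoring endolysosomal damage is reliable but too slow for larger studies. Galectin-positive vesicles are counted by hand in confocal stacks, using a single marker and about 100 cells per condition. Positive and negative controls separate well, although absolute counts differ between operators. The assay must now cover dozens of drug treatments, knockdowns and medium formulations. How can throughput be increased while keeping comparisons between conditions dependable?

Move the same galectin assay into 96-well imaging plates, automate acquisition and counting, and express every result relative to controls on the same plate. Your controls already separate well, and a fixed analysis removes the operator differences in counting.

Add nuclear and whole-cell stains, and image preset positions with autofocus at 40×, ideally on a spinning disc or high-content confocal. Aim for 300 to 500 cells per well. A projection of three to five planes is often enough, which you can confirm against full stacks in a pilot.

Use CellProfiler or similar software to segment cells and detect puncta. Tune spot detection on your hand-scored images, including intermediate damage, then test it on a separate set and lock the settings. It should rank conditions as your operators do, even if absolute counts differ. Use the percentage of cells above a threshold set from negative controls, often about three puncta, as the main readout. Keep puncta per cell to distinguish strong responses, and cell number to flag toxicity.

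Give each plate about six negative and six positive wells, such as 1 mM LLOMe for an hour, and scale results between them. A Z′ around 0.5 or higher indicates a robust screen. Include matched vehicle, non-targeting and base medium controls, since each can shift the baseline. Run two or three wells per condition in three independent experiments, varying positions and filling edge wells with buffer. Base statistics on experiments, because cells within a well aren't independent. To find protective treatments, add a half-maximal LLOMe challenge.

Confirm hits with full stacks and a second marker, such as another galectin or CHMP4B for smaller lesions, because treatments can change galectin expression itself. If your marker is galectin-8, co-stain for galectin-3 in conditions likely to alter Ca²⁺, and score each independently. Galectin-8 recruitment can need local Ca²⁺ leakage, at least at macrophage phagosomes, so chelating cytosolic Ca²⁺ can mimic protection. That may not hold in your system, but suspect failed recruitment if galectin-8 falls while galectin-3 holds or rises.

Without a plate imager, a motorised confocal with saved positions and the same analysis will still handle dozens of conditions. If automated counting proves unreliable, scoring blinded images simply as positive or negative cells is much faster than counting every vesicle.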